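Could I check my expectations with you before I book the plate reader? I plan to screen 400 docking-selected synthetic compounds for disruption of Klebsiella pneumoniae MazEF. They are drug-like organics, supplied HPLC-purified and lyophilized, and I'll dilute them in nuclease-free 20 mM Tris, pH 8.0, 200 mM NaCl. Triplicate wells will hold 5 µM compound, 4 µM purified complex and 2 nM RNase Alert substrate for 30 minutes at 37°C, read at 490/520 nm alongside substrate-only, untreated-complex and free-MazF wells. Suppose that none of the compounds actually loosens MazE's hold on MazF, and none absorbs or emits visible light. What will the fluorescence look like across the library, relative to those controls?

Let's put the amounts side by side. We have 5 µM compound, 4 µM complex and just 2 nM reporter. With no disruption and no optical interference, a compound well can only brighten if something else cuts the RNA.

Could the compound preparations do that? They outnumber the reporter 2,500-fold, but cutting even a tenth of it in 30 minutes needs a rate constant of roughly 10 per molar per second. That is orders of magnitude beyond what we expect of ordinary drug-like molecules. Trace metals would be far too slow as well. Contaminating RNase could do it, but HPLC-purified synthetic material in nuclease-free buffer is an unlikely source, so we would expect a stray well at most.

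Next, the complex outnumbers the reporter 2,000-fold, so could a little free MazF exhaust it? If 0.1% were free, we would have about 4 nM enzyme. Assuming a rough catalytic efficiency of 10,000 per molar per second, that cuts about 7% of the reporter. Exhausting it would take a few percent free, or a much faster enzyme, and tight MazE binding works against that much release. Any such background, including RNase carried through protein purification, would also be shared by the untreated-complex wells, so it would shift the baseline without creating hits.

We should therefore see a flat library, with compound wells clustered around the untreated complex, at or somewhat above substrate alone and well below free MazF. Go ahead and book the reader, setting the gain on the free-MazF wells because 2 nM reporter gives a modest signal.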